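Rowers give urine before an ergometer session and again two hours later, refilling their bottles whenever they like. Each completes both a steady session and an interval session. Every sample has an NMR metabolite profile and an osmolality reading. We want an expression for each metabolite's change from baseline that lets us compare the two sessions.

Write the reported concentration as C = aO + b, where O is osmolality, a is metabolite per unit solute, and b is anything unaffected by water, such as background or an imputed constant.

Then C/O = a + b/O. When aO dominates, division recovers a. When b dominates, the fold change becomes O(before)/O(after), which merely reflects each session's dilution.

At fixed a, these extremes give slopes of one and zero for log C against log O. Therefore, verify quantifiable peaks at the lowest O, where b matters most, check slopes within each session and time, and divide only measurable metabolites that track O.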